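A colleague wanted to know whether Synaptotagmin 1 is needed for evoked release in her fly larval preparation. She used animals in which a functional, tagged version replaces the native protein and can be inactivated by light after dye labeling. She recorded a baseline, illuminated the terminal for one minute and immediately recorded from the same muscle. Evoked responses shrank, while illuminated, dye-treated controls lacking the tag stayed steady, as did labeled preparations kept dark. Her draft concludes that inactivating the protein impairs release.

The review supports her conclusion. Attributing a defect to one release protein becomes difficult when that protein has been depleted for days, as with chronic RNAi. Over that time, the mRNA and protein of functional partners can also decline, and those partners must be measured before the target gets the credit.

Her recordings, however, bracket one minute of illumination at the same synapse. That is far too short for altered transcript levels to deplete synaptic proteins. Any lasting effect of carrying the tagged construct was already present in her baseline. A partner expression panel would therefore add nothing to this comparison.

She should finish the usual analysis. For each muscle, she should divide the mean evoked amplitude after illumination by its baseline mean, using matching time windows for the dark controls. She should then compare those ratios between groups, treating larvae as the biological replicates and reporting confidence intervals. The untagged preparations address general damage from dye and light, and the dark preparations address rundown. The result can be written up as an acute requirement for Synaptotagmin 1.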